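Flood an engineered bacterial T7 promoter with repressor, and its output settles above background. The leak grows with promoter strength, possibly because polymerase gets in before repressor rebinds newly copied DNA. Models assuming full shutdown overestimate repression.

Software told to strip all variation from a speaker's vowels can also leave much behind, probably through tracking and filtering errors. Unchanged self-correction then seems not to need hearing. The mechanisms differ, but each nominal zero conceals a remainder.

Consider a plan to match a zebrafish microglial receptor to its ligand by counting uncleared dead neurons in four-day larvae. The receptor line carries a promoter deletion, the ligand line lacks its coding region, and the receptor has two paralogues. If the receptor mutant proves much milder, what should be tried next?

One gene has been silenced rather than removed, and incomplete silencing makes a component seem less necessary than it is. The promoter deletion is our nominal zero, and any protein escaping it could send us needlessly after paralogues.

In these fish that is only a suspicion. In flies, however, the accepted null draper Δ5 retains protein and leaves most mushroom bodies normally pruned, whereas a coding null affects all. So blot four-day larvae, ideally their microglia. If absence is doubtful, delete the coding region, verify protein loss, and score both alleles with the ligand mutant and wild type. Turn to paralogues only if the verified null remains milder.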